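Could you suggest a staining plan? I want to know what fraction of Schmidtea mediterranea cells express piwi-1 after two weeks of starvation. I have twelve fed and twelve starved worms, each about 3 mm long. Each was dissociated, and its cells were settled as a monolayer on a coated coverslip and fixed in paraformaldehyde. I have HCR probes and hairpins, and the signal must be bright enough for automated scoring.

Use your standard HCR protocol for cells on coverslips. Dim labeling becomes a problem in intact planarians, where the cells of interest lie deep in fixed tissue. Those samples need DEEP-Clear S1 after bleaching, for 30 minutes at 37°C, because proteinase K improves penetration but barely brightens cells. Your cells are dissociated, with no tissue above them, and label well without S1. Permeabilize, hybridize, wash and amplify as usual. Set the positive threshold with a no-probe coverslip, image everything at the same settings, and calculate the positive fraction for each worm.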